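A membrane biochemist would naturally assume that a protein with a lipid anchor will leave water for a detergent phase. Yet part of an aggregated protein can stay behind, probably because its anchors are tucked inside the aggregate. Unfolding it first sends nearly all of it into the detergent.

Similarly, faint antibody staining suggests that a cell makes little HIV envelope protein. The protein may actually be plentiful, with a sugar chain overhanging the chosen site, as antibodies to other sites reveal. Both methods confuse being out of reach with being absent.

**Exercise**

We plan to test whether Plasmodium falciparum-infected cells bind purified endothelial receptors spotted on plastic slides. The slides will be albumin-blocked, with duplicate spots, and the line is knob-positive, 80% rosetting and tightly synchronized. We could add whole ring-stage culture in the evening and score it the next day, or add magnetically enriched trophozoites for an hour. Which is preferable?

**Solution**

These cells gather into clusters, and clustering can withdraw a binding site from whatever is meant to detect it. The receptor spot stands in for the detergent or antibody, and rosette partners for the aggregate or sugar. A real receptor could therefore be rejected.

Enrichment looks like the equivalent of unfolding, but purified mature cells form large aggregates of their own, which fail to bind endothelium. An early start can restore binding to monolayers, probably by avoiding shielding. Reports are mixed even there, so the benefit on protein spots needs testing.

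Prefer the unpurified rings, which settle before they can rosette. Use 5% parasitemia and 1% hematocrit without heparin, incubate overnight, and confirm maturation by smear. Allow for a weak hold by inverting the slide on supports in warm, bicarbonate-free RPMI for 30 minutes before fixation. Compare with a one-hour trophozoite slide, and include albumin-only spots for background and a known nonrosetting binder to check that the receptors survive the night.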